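A hasty reader, seeing different expansion dates from DNA sampled at neighbouring sites, would infer different histories. Yet the dating model permits only one expansion. Where there were two, it follows whichever signal dominates locally, and may still pass its fit test. Whatever a model is forbidden to represent can distort the answer it gives.

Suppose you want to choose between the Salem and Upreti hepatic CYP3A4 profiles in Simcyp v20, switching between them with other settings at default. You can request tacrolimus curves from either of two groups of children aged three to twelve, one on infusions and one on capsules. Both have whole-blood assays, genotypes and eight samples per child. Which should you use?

Here the imposed history is intestinal maturation, and the distorted answer is your liver ranking. Only about a fifth of absorbed tacrolimus escapes the gut wall, so too little simulated gut enzyme inflates oral exposure and can discredit a reasonable liver curve.

We recommend the infusion data, which largely bypass this problem. In v20, Salem brings a maturing gut curve and Upreti brings no gut ontogeny, so your switch changes two organs. Default Upreti can overpredict oral AUC about twofold, and applying it to both organs can remove most of that excess. Evidence is thin and labs disagree, so check before moving on to capsules. Enter maturing, flat and Upreti gut curves explicitly under each liver profile, hold CYP3A5 ontogeny fixed, and compare error and its trend with age.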